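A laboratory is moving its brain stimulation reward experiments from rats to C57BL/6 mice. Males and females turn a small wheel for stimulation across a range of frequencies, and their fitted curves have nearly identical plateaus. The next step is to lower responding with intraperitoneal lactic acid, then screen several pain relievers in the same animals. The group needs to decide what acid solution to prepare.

Write maximal rate after acid as R = B(1 − d), where B is baseline and d depends on concentration and sex. Equal B places no constraint on d. Female Fischer 344 rats, for instance, need about a third of the male concentration, and the full amount can depress them for two weeks or longer.

Comparable challenges therefore require matching d = 1 − R/B. Raise concentration cautiously within each sex until both show similar, partial losses. Lingering depression lowers B itself, so require the original baseline before reinjecting. Rat evidence is limited and varies between laboratories, so measure the ratio in your mice.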